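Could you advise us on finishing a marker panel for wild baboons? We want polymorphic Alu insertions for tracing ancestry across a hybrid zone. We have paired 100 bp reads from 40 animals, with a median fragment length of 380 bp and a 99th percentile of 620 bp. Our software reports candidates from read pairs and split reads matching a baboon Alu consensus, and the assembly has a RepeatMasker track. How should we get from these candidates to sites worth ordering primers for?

What matters most is building two separate masks. A small uniform margin around Alus would leave you buying primers for empty sites.

1. Extract annotations named 7SLRNA, extend them 200 bp each way, and reject all candidates inside, whatever supports them. Baboon Alus derive from 7SL RNA, so its genes and pseudogenes can match your consensus. RepeatMasker calls them srpRNA, and an Alu selection overlooks them.
2. Extend all Alu annotations by one fragment length each way, cautiously 620 bp for you, and reject candidates there that have only read-pair support. Normal fragments of extreme length can look discordant and suggest an insertion hundreds of bases from an existing copy.
3. For the remaining read-pair calls, demand at least two fragments on each side.
4. Let uniquely anchored split-read calls bypass the wide Alu mask, which would hide many real markers. Their evidence does not rely on fragment length. This exemption rests on longer reads than yours, however, so test some calls adjoining reference Alus by PCR and retain a narrow mask if they fail.
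5. Do not mask unrelated repeat families.
6. Treat both widths as starting values, since they come from human data and were never optimized. For each evidence type, plot candidate density by distance to the nearest Alu and nearest 7SL. Widen until the excess is gone, counting any known insertions you sacrifice.
7. Estimate false discovery by PCR on random calls of each type. Test apparent gene interruptions as their own group, because a random draw can miss rare artifacts.
8. Estimate each method's sensitivity as the share of the other's validated calls it finds. Combine them as 1 − (1 − s1)(1 − s2), remembering that this will be optimistic because your methods share reads.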